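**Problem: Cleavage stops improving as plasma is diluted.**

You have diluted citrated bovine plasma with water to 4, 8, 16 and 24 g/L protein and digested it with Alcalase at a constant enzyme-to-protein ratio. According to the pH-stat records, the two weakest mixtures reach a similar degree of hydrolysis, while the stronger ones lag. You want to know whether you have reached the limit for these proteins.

The plateau may still be about a third too low. Small solutes in citrated plasma suppress measured hydrolysis, and dilution leaves their amount per unit of enzyme unchanged.

Reserve some plasma and dialyse the rest cold through a 14 kDa membrane, replacing the distilled water until its conductivity stays near 1 µS/cm. Remeasure protein, then recalculate dilutions and enzyme doses. Digest both preparations at 4 and 24 g/L. The gap shows the effect of dialysis, and any trend that vanishes should not be blamed on protein concentration.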